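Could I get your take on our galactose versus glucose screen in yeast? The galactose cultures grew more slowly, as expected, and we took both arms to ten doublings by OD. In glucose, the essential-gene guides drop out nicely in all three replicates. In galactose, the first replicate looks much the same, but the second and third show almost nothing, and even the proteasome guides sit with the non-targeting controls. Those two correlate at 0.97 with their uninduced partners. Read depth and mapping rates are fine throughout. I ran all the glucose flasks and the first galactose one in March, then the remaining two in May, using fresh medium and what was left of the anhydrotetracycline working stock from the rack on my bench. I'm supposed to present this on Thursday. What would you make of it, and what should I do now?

My best bet is that the May cultures were never induced because the anhydrotetracycline had gone off. It is light sensitive, and two months on a bench could easily ruin a working stock. Losing even the proteasome dropout, with a 0.97 correlation to the uninduced samples, points to no knockdown, and your March replicate shows that the system works in galactose.

These are the causes I'd consider, in order:

1. The stock degraded. Make a fresh one from powder, store single-use aliquots in the dark at minus 20 °C, and shield the cultures from light.
2. Something else prevented induction in May, such as a dosing error, a medium mistake or an inoculum that had lost dCas9 activity. Check your notes, and restart from the frozen library used in March.
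3. Uninduced material was sequenced twice. Check the tube labels and index sheet, and re-prep from pellets if you find a mix-up.

Today, set up a strain with a strong essential-gene guide and a non-targeting control with old stock, fresh stock and no inducer, in both sugars. Use the May medium if any remains, and start dilute enough to allow eight to ten doublings, which should take a day or two. If only fresh stock inhibits growth, you have your answer. If both work, look at the May dosing, inoculum and sample identities. If neither does, remake the medium and check the strain.

Then repeat the two galactose replicates with fresh inducer and at least one glucose flask alongside, so that carbon source is separate from batch. Run the test strain in parallel to confirm induction before you pay for sequencing.

On Thursday, present the glucose results as solid and the March galactose replicate as preliminary. Show the May pair as a probable induction failure, with the stock test if it's ready. Keep them out of the differential analysis, where they would make essential genes look dispensable in galactose.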